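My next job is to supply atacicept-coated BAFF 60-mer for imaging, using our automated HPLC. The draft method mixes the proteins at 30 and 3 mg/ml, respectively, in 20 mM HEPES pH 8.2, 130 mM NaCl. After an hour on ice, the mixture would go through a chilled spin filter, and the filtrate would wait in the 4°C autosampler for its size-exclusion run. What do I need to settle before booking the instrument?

I should collect the cold precipitate, dissolve it at room temperature and switch off the autosampler cooling. This concentrated mixture precipitates heavily on ice, so the chilled filter would catch my complex and pass mostly free atacicept. The solid is not irreversibly crosslinked, and warming brings it back into solution.

I'll replace the filter step with a 4°C spin in a plain tube, where the pellet is easy to reach, and hold on to the supernatant until the complex turns up. The pellet goes into the same HEPES buffer at room temperature. Since chilling brings the precipitate back, the sample tray, column and fraction collector all need to stay at room temperature too.

I'll collect the peak that precedes free atacicept. Its position won't tell me whether it holds single particles or aggregates, so I'll stain 2.5 µl at 20 µg/ml with 2% (w/v) uranyl formate, alongside BAFF alone. I'll hand over the fractions showing intact, coated particles about 340 Å wide, compared with about 220 Å for bare ones.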